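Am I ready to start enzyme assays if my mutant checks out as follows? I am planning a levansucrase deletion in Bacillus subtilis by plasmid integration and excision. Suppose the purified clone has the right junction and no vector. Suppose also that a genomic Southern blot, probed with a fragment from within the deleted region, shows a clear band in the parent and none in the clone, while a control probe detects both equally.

Junction data describe one locus, so they cannot show that a gene has left the entire genome. That matters with integration and excision in naturally competent bacteria, where a clone can keep a copy elsewhere, although the evidence is thin. Ordinarily you would first try PCR with both primers inside the deletion.

Your blot already covers this. An internal probe detects the sequence wherever it lies, and your controls show that the probe works and the clone's DNA is on the membrane. With those results, skip the extra PCR and start your assays.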